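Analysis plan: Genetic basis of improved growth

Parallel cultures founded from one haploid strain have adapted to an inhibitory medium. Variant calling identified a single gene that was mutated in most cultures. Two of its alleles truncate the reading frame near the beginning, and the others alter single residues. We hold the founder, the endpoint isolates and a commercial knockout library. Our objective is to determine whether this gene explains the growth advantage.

The customary first test would be the library knockout. We will use it only as a comparator, because early truncations do not guarantee complete loss, and removing a gene can impair growth where its evolved alleles improve it.

**Primary test.** We will install one truncation and two missense changes individually at the founder's native locus, preserving the surrounding sequence and matching any marker in the control. Founder, edited strains, endpoint isolates and knockout will be spotted in tenfold series on the original inhibitory medium and on plain medium. Reporters and similar inhibitors will not count, since agreement there can conceal opposite responses under selection.

**Decision rules.** An edit that reproduces its isolate's growth is sufficient, whatever the knockout does. We will claim equivalence to deletion only if edit and knockout also agree under selection. How often they disagree is unknown.

**Confirmation.** We will backcross isolates and sequence resistant and sensitive pools of about twenty spore clones each. Variants approaching 100% and 0% respectively will mark causal regions, including additional contributors if an edit falls short.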